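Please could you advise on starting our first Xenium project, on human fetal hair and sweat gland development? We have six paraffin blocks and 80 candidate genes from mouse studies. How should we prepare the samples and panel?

Start by checking the blocks, then run a small pilot, because RNA quality and developmental stage will matter most.

1. Confirm age, site and fixation history, and cut an H&E from each. Hair placodes appear on the head at roughly 10 to 12 gestational weeks and later on the trunk. Sweat glands begin on palms and soles around 16 weeks, and elsewhere around 20.
2. Measure DV200, aiming above 30% and ideally 50%. PPIB RNAscope will confirm that the epidermis itself is usable.
3. Check your 80 genes against human fetal skin single-cell data, dropping unclear orthologues and very abundant keratins, which crowd the imaging. Don't rely on the mouse marker DKK4 to find placodes, as it is likely to be below detection in uncultured human fetal skin.
4. I'd choose the predesigned human skin panel plus up to 100 custom genes, ensuring coverage of EDAR, LEF1, FGF20, SHH, LHX2, SOX9, SOX2, EN1 and FOXA1. Go fully custom if its adult focus misses too many fetal cell types. Allow several weeks for delivery.
5. Once reagents arrive, cut 5 µm sections onto Xenium slides under RNase-free conditions, fitting several into the roughly 10 by 22 mm area. Practise placement first, and check neighbouring sections for buds, which are easily missed.
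6. Pilot your best hairy and palm or sole samples with the cell segmentation stain, since buds are tightly packed.

For the main run, mix ages and sites on each slide so that batch doesn't mimic biology.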